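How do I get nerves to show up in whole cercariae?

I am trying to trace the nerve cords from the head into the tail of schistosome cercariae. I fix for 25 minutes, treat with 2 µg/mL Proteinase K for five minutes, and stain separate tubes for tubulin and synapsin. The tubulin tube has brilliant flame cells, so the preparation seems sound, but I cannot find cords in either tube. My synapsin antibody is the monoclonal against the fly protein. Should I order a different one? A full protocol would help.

Keep the antibody and drop the Proteinase K. It impairs synapsin staining, probably by destroying the epitope. Your dose also often wipes out neural tubulin labeling while leaving protonephridial cilia bright, so those flame cells cannot tell you that the nerves are still stainable. Start again with new animals.

1. Add an equal volume of 8% formaldehyde in artificial pond water to the suspension and mix vigorously. Leave the animals in this 4% fixative for 2 hours.
2. Rinse in PBSTx, which is PBS with 0.3% Triton X-100. Recover them by settling or by spinning for a few seconds.
3. Permeabilize for 20 minutes in 1% SDS in PBS, with no enzyme. Room temperature is sensible because cold SDS precipitates.
4. Rinse in PBSTx, then block for about 2 hours in PBSTx containing 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20.
5. Apply the primary overnight at 4 °C and wash for more than 2 hours.
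6. Apply fluorescent secondary at 1:400–1:500 overnight at 4 °C. Wash, counterstain with DAPI and mount.

Look for a cephalic neuropil enclosed by nuclei, longitudinal cords and commissures in the head, and two cords in the tail.

If these are faint, resist bringing back the digest. Use a peroxidase-conjugated secondary at 1:100 for 2 hours at room temperature, wash for 2 hours, and develop with fluorescein tyramide at 1:50. This is reported to improve signal-to-noise. If you later combine both markers in one tube, prepare it to suit synapsin.

The support for this recipe is qualitative, and the individual contributions of the long fixation and the SDS are unknown, so keep both. To check your tubulin antibody, stain digested and undigested aliquots and score nerves separately from flame cells.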